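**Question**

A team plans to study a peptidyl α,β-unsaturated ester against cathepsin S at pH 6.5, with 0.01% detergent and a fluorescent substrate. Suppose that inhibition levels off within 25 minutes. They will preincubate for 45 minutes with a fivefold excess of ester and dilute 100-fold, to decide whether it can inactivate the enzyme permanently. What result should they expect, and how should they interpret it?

**Model answer**

The design asks whether something can ever happen, but looks only once, shortly after a different process ends. Until enough time has elapsed, a low rate is indistinguishable from no reaction. Thus sulfonamide-resistant E. coli seem absent at the two days that suffice for other antibiotics, although their colonies emerge within about a week.

The 45-minute dilution is equivalent to the two-day inspection, and permanently inactivated enzyme to the colonies. Activity may well return even if the ester is capable of inactivation, so any timing error favours a verdict of reversibility. The amount cannot be predicted, because close analogues and related enzymes differ widely.

With cathepsin L, mild Michael acceptors can inhibit strongly within 30 minutes yet take hours to become irreversible, probably because tight binding precedes a slow chemical step. This is grounds for checking cathepsin S, whatever its progress curves show. The team should compare preincubations of about 1 and 12 hours, each against an equally aged vehicle control, having confirmed that enzyme and ester last that long. Substantial recovery that does not change would support reversibility over that period. Recovery declining towards zero would provisionally indicate slow irreversible inactivation.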